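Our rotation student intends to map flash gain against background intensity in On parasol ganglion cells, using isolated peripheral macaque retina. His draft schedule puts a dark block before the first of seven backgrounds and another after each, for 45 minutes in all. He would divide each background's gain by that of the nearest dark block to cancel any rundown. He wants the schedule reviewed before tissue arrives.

First find out whether dark gain is the same before and after light. In this preparation it lies a little below the maximum, and backgrounds bring it closer. His later points could therefore be divided by a larger number even in a perfectly steady cell.

He should take fresh tissue and record dark responses at three fixed flash strengths, since responses in darkness scale nonlinearly. He should repeat them after 45 minutes in the dark. Next come a reference background near 0.05 photoisomerizations per rod per second, the seven backgrounds, the reference again, and darkness again. Throughout, gain is the response minus preflash baseline, divided by flash strength. A short pause after each background is no substitute, because the recovery time has yet to be pinned down.

Only changes exceeding trial variability count. A change at the reference or during the dark wait calls for waiting and retesting, with exclusion if it lasts. If everything agrees, darkness can remain his reference. If post-light dark gain alone changes, he should first try moving all dark blocks to the start, normalizing to them, and following rundown on the dim reference.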